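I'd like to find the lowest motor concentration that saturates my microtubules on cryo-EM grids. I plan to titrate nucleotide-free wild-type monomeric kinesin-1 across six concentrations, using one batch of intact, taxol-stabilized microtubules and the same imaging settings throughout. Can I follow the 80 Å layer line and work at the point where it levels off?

Yes. That line misleads when samples differ in how ordered their heads or lattices are, as can happen when comparing a mutant with wild type. Your nucleotide-free wild-type heads bind in one fixed orientation on the same intact lattice, so changes in the line will track occupancy.

Average power spectra from equal numbers of segments at each concentration, keeping defocus and ice thickness similar. Subtract the background and plot the line's strength against motor concentration, including a zero-motor point. Use the lowest concentration on the plateau.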